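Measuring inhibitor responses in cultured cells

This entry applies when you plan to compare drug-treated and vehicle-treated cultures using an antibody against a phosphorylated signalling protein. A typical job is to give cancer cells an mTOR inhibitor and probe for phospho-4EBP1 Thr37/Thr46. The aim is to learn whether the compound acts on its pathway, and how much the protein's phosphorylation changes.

Read the signal as pooled whenever an antibody accepts either or both of two neighbouring phosphates, and measure the forms individually. In gastric carcinoma cells, high-dose rapamycin drives singly phosphorylated 4EBP1 Thr37/Thr46 up and the double form down. Elsewhere, allow for divergence without assuming it: both ERK forms rise together in erythropoietin-responsive cells given that hormone.

1. Label cultures for six passages in light or Lys+8/Arg+10 medium, then dose the heavy culture. Mass now identifies the treatment.
2. Lyse in 9 M urea with phosphatase inhibitors to preserve phosphorylation.
3. Blot aliquots for several sites, because one pooled band might hide a response. For mTOR, use 4EBP1 pSer65/pThr70, RPS6 pSer235/pSer236 and totals.
4. Mix lysates 1:1 by protein so they share subsequent losses. Reduce, alkylate, dilute, trypsinise and desalt.
5. Capture with the bead-coupled phospho-antibody, which collects both forms. Use separate beads to track total protein.
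6. Wash, elute and run linear-mode MALDI, where 80 Da per phosphate separates the forms.
7. Report each form's heavy/light ratio as its fold change, and score drug action from the whole panel.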